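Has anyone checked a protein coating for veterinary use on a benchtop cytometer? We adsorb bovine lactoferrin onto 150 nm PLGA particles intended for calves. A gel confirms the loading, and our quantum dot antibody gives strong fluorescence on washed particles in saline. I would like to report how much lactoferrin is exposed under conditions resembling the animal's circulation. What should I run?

Run the labelling in 50% calf serum alongside buffer. Adsorbed coatings can give just 5–20% of their buffer signal there, even when free target has been removed and the coating stays put. That range comes from limited work on silica and polystyrene, so check it for PLGA as follows.

1. Deplete the serum of lactoferrin and assay what remains, since leftovers compete for antibody.
2. Raise the particle concentration until side scatter separates from the blank. You want many particles in the beam together, called swarming, because single ones are too faint. Polystyrene needs around 10¹¹/mL at 200 nm and 10¹²/mL at 100 nm, which gives you a starting range.
3. Set scatter thresholds on medium plus probe, then fix concentration, flow and detector settings. Confirm that you could still detect a twentieth of the buffer signal.
4. Prepare a probe dilution series in each medium. Shake with particles for an hour at 37 °C and read without washing.
5. Subtract background and fit mean fluorescence to F = Fmax·cʰ/(Kʰ + cʰ), where c is probe concentration, K is its half-saturating value and h is the slope. Compare the plateaus, Fmax.
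6. For rough counts, read washed, labelled particles by cytometry and fluorimetry against dots from the same batch. At about one antibody per dot, dots per particle at saturation approximate exposed epitopes.
7. Soak particles in serum, wash, and label in buffer. Recovery means the lactoferrin stayed. Otherwise, look for exchange or extra adsorption on a gel.
8. Label in buffer, wash, and read in serum. An unchanged signal excludes optical interference.

If both controls match buffer and depletion was thorough, serum is obstructing binding, probably through a loose protein layer. Report the serum value as a semi-quantitative average, since saline alone could exaggerate exposure ten- to twentyfold.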